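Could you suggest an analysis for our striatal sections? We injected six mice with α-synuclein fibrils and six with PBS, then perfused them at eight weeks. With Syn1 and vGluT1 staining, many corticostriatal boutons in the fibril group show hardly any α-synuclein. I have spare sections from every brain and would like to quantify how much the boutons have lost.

Counting Syn1-negative boutons is the usual approach, but it may exaggerate loss because aggregation can conceal that antibody's epitope, residues 91–99. Stain adjacent sections from all twelve mice with vGluT1 and a C-terminal antibody such as Syn9027. Define boutons by vGluT1 alone, average background-subtracted intensity per mouse, and compute 100 × (1 − fibril mean / PBS mean) for each antibody. Put those two estimates ahead of counts, which are sensitive to cutoffs. If both stains weaken, depletion is supported. Loss unique to Syn1 suggests masking without proving it, so avoid describing those boutons as empty.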